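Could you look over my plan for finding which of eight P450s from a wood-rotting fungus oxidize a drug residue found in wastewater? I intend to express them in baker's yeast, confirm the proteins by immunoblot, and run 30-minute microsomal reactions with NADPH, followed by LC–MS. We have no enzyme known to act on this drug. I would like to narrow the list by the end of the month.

An active P450 expressed in yeast can look inactive in one assay format and give product in another. This is known for plant enzymes acting on herbicides: clodinafop can yield product in cultures but none detectable in microsomes, and nicosulfuron can behave the other way around. Your fungal enzymes may or may not do this, but without a positive control on your drug, you cannot validate a microsomal blank. An immunoblot won't do that for you.

Run the microsomes as intended, adding empty-vector and no-NADPH reactions. Then take every negative candidate into whole cells. As a starting recipe, add 25 µM drug to 1 mL of induced culture, incubate for 24 hours at 30 °C, and compare the supernatant with an empty-vector control by LC–MS.

Any candidate giving clear product with clean controls becomes your positive control for that format. If both formats stay blank, check the drug's stability and analyze cell extracts before reporting no activity detected under those conditions. Keep every enzyme that works in either assay.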